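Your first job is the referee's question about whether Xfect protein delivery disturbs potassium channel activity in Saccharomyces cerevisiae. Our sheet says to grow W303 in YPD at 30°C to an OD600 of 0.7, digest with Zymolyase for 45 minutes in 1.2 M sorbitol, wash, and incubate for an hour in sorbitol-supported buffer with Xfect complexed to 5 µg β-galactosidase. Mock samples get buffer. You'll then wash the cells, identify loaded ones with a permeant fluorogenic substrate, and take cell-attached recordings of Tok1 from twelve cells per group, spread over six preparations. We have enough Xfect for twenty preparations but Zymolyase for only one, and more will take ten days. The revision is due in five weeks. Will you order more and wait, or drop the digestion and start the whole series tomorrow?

Dropping the digestion is tempting if Zymolyase is there only to let Xfect complexes reach the membrane. Whether a peptide carrier can take a protein as large as β-galactosidase through an intact yeast wall is doubtful, although the fluorogenic substrate could test that in a day.

Even successful loading would not rescue the experiment, however, because the same digestion exposes the membrane for the patch pipette. Cell-attached recording requires a gigaohm seal between glass and bare plasma membrane. On intact yeast the pipette meets glucan and mannoprotein, and no other step on the sheet removes them. Sorbitol provides osmotic support, and Xfect does not strip the wall. Undigested cells might therefore fluoresce, but would yield no Tok1 recordings in either group.

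Keeping the digestion has possible costs of its own. Zymolyase carries protease activity, and 1.2 M sorbitol provokes an osmotic response, either of which might affect channels. Both groups receive them equally, though, and they belong to the procedure the referee is asking about. Stretching the remaining enzyme over six preparations would risk incomplete digestion and poor seals, while taking every cell from one preparation would sacrifice independent replication.

Time does not force either compromise. A ten-day wait leaves 25 of the 35 days, and the 24 recordings amount to four successful cells per preparation. Yeast patching can be slow, but allowing an assumed two weeks for six preparations and some repeats still leaves about eleven days for analysis and writing. There is ample Xfect for those repeats.

The decision is to order Zymolyase today and hold the series until it arrives, with near certainty that omitting digestion would prevent recording. Meanwhile, the remaining enzyme should go to one complete pilot, confirming that Xfect-treated spheroplasts load, seal and show Tok1 currents.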